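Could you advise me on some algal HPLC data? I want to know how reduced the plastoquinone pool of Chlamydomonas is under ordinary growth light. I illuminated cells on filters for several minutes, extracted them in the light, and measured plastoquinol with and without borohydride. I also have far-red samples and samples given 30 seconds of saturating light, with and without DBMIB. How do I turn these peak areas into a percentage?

Most people would call far-red 0%, call saturating light 100%, and treat anything higher as error. But that upper reference is not a ceiling. It may reduce about half of total plastoquinone (PQ), while five minutes of moderate light can reduce about two-thirds. Agreement with DBMIB only supports saturation of the rapidly accessible pool.

1. For each extract, divide the untreated plastoquinol signal by the borohydride-treated signal. This gives F, the reduced fraction of total PQ.
2. Report F first, with the far-red reference (F_ox), the saturating reference (F_red), and each light's spectrum, intensity and duration.
3. Then calculate 100 × (F − F_ox)/(F_red − F_ox). Call this an index and keep values above 100%. It is not a literal thylakoid redox percentage.
4. Compare equal exposure times, and propagate the errors of both references, since the denominator may be only about 0.3.

The extra reduction probably comes from exchange with stored PQ, although this is inferred. If your samples overshoot, run a time course and track total PQ per cell to distinguish gradual recruitment from synthesis.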